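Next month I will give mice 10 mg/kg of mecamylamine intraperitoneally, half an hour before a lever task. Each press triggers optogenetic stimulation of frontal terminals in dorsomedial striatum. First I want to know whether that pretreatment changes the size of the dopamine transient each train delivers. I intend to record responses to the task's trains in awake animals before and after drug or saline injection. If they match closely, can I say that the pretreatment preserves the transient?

The injection is itself the treatment I am asking about. My behavioral animals will receive that dose by that route, so I need to measure what it does at the time they would be pressing.

Trouble would arise if I used an unchanged transient to argue that nicotinic receptors are unnecessary. Dopamine evoked from these terminals survives systemic mecamylamine but falls by roughly 60% with infusion at the recording site, so injection probably overlooks a nicotinic contribution. A claim about receptors would call for local drug and saline infusions.

My claim holds whichever way that gap is explained. Whether the injection blocks too few receptors or the infusate acts off target, a transient that survives my pretreatment has still survived it. An infusion would describe an exposure that my task animals never get.

I will record a baseline, inject, and retest at 30 minutes with the task's trains, counterbalancing drug and saline days within mice. If the responses match closely, I will report that this systemic dose preserves the transient and start the lever experiment.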